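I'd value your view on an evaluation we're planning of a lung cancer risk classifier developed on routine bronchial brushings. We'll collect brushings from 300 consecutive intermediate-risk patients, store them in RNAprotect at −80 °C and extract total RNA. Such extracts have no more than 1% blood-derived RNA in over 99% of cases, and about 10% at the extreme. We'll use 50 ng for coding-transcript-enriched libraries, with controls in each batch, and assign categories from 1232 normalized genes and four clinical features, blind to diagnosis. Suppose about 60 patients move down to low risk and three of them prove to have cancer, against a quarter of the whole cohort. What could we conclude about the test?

On its face, the test identifies a useful lower-risk group. It moves a fifth of patients from 25% risk to 5%, giving a negative predictive value of 95%. It keeps 72 of 75 cancers out of the low-risk category (96% sensitivity) and moves down 57 of 225 patients without cancer (25% specificity).

Blood RNA could undermine this if it often made up enough of a sample to shift scores. However, at 1% or less it barely alters a predominantly epithelial profile, and only about three or fewer of your 300 samples should exceed that. The classifier was also developed on routine brushings with similar contamination, and any errors blood causes are already counted in your results.

The straightforward reading therefore holds, and the results support using the test to lower risk estimates in similar patients. With three missed cancers, the 95% confidence interval for risk in the low-risk group is roughly 1% to 14%, which fits continued CT surveillance for those patients.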